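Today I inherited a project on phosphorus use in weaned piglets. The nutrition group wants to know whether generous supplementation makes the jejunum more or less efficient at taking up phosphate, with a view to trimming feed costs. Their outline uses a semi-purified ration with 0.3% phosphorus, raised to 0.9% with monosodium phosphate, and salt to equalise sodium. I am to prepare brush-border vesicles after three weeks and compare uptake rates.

I should work out what goes into the trough before thinking about vesicles. Six extra grams of phosphorus is about 194 mmol per kilogram. As the dihydrogen salt, some 80% of it will shed a proton at blood pH, making about 155 mmol of acid. The salt control has no equivalent, so I would be changing two things at once.

Could that mislead us about direction? In rats, increased uptake is associated with acidic high-phosphate feeds and has not been reproduced once pH is matched. But the evidence is small, findings differ between labs, and acidity is not a proven cause. I will have to check it in pigs.

First, I'll calculate a blend. The dibasic share is 1/(1 + 10^(pKa − pH)), which comes to 0.61 with pKa near 7 and pH 7.2. That means approximately 20.7 g K2HPO4 and 9.0 g NaH2PO4 per kilogram, as anhydrous salts.

Second, and most important, I'll test every finished ration, base included, using the same feed-to-water ratio and soaking time. I'll adjust until the base and blend have the same pH.

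Third, I'll tally sodium and potassium and equalise them. Matching feed pH doesn't guarantee matching metabolic acid load, so I want blood bicarbonate and urine pH as well.

Fourth, all pens get the same meal times and the same interval before tissue collection.

Fifth, I'll weigh refusals to calculate phosphorus consumed, especially on the changeover day, when appetites may differ.

Sixth, I'll confirm that supplementation lowers renal uptake and raises urinary phosphate. Transporter blots won't substitute for uptake measurements.

Finally, I'll run the original monosodium ration beside the other two, with cations controlled. Higher jejunal uptake on both supplements would support phosphate, whereas higher uptake on the acidic one alone would implicate the recipe. My report must name the salts and explain that vesicles miss absorption between cells, so they cannot settle the feed budget alone.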